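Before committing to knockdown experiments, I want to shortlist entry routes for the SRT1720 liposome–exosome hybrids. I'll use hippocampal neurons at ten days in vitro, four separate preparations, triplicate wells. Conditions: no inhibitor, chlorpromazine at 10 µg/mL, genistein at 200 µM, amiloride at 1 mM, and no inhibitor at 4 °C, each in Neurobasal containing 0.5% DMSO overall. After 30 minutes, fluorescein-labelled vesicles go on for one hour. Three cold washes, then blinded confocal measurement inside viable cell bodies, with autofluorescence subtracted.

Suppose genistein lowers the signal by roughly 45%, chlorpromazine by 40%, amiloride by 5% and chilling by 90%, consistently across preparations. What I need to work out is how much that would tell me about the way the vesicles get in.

Chilling largely stops endocytosis while still allowing vesicles to bind the surface. Chlorpromazine disrupts clathrin-coated pit assembly, genistein inhibits tyrosine kinases needed for caveolar and other raft-associated uptake, and amiloride suppresses macropinocytosis by blocking sodium–proton exchange. Washing and measuring inside viable cell bodies means the signal should mostly represent internalised material.

Could the DMSO be altering membranes and producing drops that I would credit to the drugs? It would have to differ between conditions or interact strongly with particular inhibitors. Every well contains 0.5%, including the uninhibited reference, so any solvent effect is already in the baseline. Ninety minutes at that concentration is also mild, since appreciable permeabilisation generally takes several percent or more. The amiloride wells have the same solvent and barely change. DMSO cannot account for reductions of 40–45%.

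The 90% fall at 4 °C would indicate that entry is overwhelmingly temperature-dependent, and together with the drug effects it points to active endocytosis. Chlorpromazine and genistein would put clathrin-mediated and tyrosine kinase-dependent, raft-associated uptake on the shortlist. The 5% change with amiloride suggests that macropinocytosis contributes little in these cell bodies over one hour. I wouldn't rank 45% above 40%, or add them to claim 85% of uptake, because the drugs' actions overlap and one route can compensate for another.

That pattern across four preparations is enough to choose the knockdowns. I'll target clathrin heavy chain or AP-2 µ2 for the first route, and caveolin-1 and flotillin-1 for the second, including flotillin because neurons have few classical caveolae. Macropinocytosis can be left out of the first round.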